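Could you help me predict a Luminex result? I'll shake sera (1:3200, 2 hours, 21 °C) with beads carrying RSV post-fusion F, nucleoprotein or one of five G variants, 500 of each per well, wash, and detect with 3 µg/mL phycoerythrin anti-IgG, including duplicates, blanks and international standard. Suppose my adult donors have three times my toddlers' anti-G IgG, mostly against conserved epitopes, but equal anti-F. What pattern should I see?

Each bead's fluorescence tracks the IgG bound to its antigen. Antibodies against conserved G epitopes will bind all five variants, so you might wonder whether those beads compete for them. To distort the comparison, they would have to remove much of the shared antibody, and a different fraction in each group. You have only 2,500 G beads per well, and their tiny combined surface should leave most of it in solution over two hours. Below saturation, any modest depletion would also be proportionally similar for adults, toddlers and the standard. F and nucleoprotein are unrelated to G, so they draw on different antibodies.

Expect adults to read about threefold higher on all five G variants once signals are converted through the standard curve, with the variants tracking one another across donors. Raw fluorescence may differ by less if the adults approach the top of the curve. Nucleoprotein can't be predicted from what you've given, while post-fusion F should be about equal in the two groups.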